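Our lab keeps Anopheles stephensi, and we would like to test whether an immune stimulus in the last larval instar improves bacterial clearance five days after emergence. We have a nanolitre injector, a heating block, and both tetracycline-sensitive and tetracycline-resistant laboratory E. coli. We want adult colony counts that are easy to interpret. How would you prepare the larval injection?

Start from the gap between treatment and test, which takes in the whole of pupation. Across such a gap, choosing a stimulus because it leaves nothing behind can backfire, since what lingers may be what sustains the response.

For you, that tempting choice is the heating block. Killing the inoculum would prevent carryover, but might also erase the benefit and make your species look unresponsive.

In the related An. gambiae, heat-killed E. coli leaves adults essentially unprotected, whereas live E. coli or undegradable microspheres reduce their loads by some 60–80%. Lasting through metamorphosis is probably what counts. Treat this as a suspicion to check in An. stephensi.

Inject the sensitive strain alive, beginning with 69 nL at an OD600 of about 5 and adjusting by plate counts towards 34,000 colony-forming units. Challenge with the resistant strain and plate on tetracycline after 24 hours, which gives you clean counts. Compare against untreated larvae, sterile LB, heat-killed culture and 1 µm beads. Protection from live cells and beads, with none from killed cells, would support persistence in your species too.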